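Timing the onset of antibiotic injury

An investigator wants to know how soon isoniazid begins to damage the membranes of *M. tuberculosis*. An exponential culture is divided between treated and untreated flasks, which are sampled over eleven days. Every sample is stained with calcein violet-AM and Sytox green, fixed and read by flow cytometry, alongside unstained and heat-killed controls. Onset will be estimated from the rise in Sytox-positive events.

First draw the live gate's Sytox boundary around the whole live cluster in the stained, untreated day-zero sample. Expect roughly 90–95% calcein-only and 0–5% Sytox-only, subject to confirmation in your medium. Quadrants from unstained cells can score healthy background as injury, and excusing a 65% baseline as fixation loss can obscure early damage. Next, at each time point, subtract the untreated flask's Sytox-positive percentage from the treated flask's. Ageing alone makes roughly a third of cells double-positive by day eleven. Date the onset from the first sustained excess over that matched control.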